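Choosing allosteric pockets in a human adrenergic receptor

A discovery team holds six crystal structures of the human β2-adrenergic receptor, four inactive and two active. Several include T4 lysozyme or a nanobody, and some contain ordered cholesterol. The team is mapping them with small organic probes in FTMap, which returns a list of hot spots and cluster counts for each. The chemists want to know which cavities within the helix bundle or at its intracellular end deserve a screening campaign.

Shortlist every pocket that ranks among the top three in either FTMap or FTSite in at least one structure, whatever its cluster count. The 16-cluster mark of druggability in soluble proteins does not carry over to GPCR allosteric sites, including buried ones. Main hot spots of 7 to 13 clusters can support potent binding, and insisting on 16 sacrifices something over a third of genuine sites. Counts are probably depressed in part because all the receptor's cavities compete for the same stock of probes.

Begin by stripping each structure to the seven-helix domain, removing lysozyme, nanobodies and bound molecules. Restore unresolved side chains so that probes cannot collect in gaps that do not exist.

Run the two programs on all six structures, as one pocket can look weak in one conformation and strong in another. FTMap sorts individual hot spots by their clusters, with the best three numbered 0, 1 and 2. FTSite sorts groups of hot spots by their contacts with the protein. Take the union of the two top-three lists.

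Next, revisit the pockets left out. Where hot spots occupy one cavity with centers about 5 Å apart or less, add their counts and rank again, admitting any pocket that now comes third or better. This adjustment is supported only by individual cases.

Put the crystallographic ligands and cholesterol back to identify orthosteric and lipid sites, which frequently take first place. Order the other pockets by count, without imposing a floor, because no validated one exists.

Verify the workflow on receptors with known modulators, scoring a hit when a hot spot falls within 5 Å of the removed compound. Extend the rank limit for any family in which sites are missed. Deep class C pockets may require going to sixth place.

The result is a candidate list with an unmeasured share of false positives. Confidence comes mainly from modulator-bound structures, and others may yield less. Neither program is parameterized for the protein-membrane interface, so binding there remains an open question.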